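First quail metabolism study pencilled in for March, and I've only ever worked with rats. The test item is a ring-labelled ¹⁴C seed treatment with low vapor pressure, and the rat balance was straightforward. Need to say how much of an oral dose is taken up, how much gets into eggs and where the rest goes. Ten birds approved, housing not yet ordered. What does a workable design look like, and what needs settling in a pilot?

I'd use laying Japanese quail, with two for the pilot, four dosed orally and four intravenously. Birds void urine and feces together, so excreta alone won't tell you uptake. Estimate it from dose-normalized oral and IV plasma radioactivity AUCs, remembering that first-pass metabolism can bias the comparison. Eggs, exhaled label and tissues, excluding the gut, give a minimum.

Order individual cages with roll-out egg floors, removable trays, outside feeders and soft ceilings, since startled quail jump. They should fit inside sealed, flow-through chambers so you can trap expired air. Allow two to three weeks on 16 hours of light and layer diet to establish steady laying.

Give about 1 MBq per bird, by capsule or crop gavage for the oral group. Take about six 100 µL blood samples over 48 hours. Collect excreta, cage rinses and eggs daily for ten days, because yolk residues peak days late. Wash excreta off the shells and assay yolk and albumen separately. Finish with tissues, developing follicles, any oviduct egg and carcass.

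Pilot one bird per route to settle IV formulation, sampling times, regurgitation, continued laying and recovery above 90%. Check combustion recovery in yolk and excreta too. Draw outgoing air through two isopropanol traps, then two of 1 N sodium hydroxide, all on ice. Even with a nonvolatile, ring-labelled compound, another species may exhale label as CO₂ when rats don't. Drop the traps only if they collect under 1% over the full ten days at the study dose.

If this is for regulatory egg residues, agree the design first, as repeated daily dosing is normally expected and could need all ten birds.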